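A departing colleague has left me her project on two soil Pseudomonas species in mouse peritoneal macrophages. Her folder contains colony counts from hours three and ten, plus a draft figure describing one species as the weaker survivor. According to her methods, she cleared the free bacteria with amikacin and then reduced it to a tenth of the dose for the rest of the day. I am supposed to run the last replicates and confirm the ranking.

Bacteria inside macrophages are not fully sheltered from an aminoglycoside, because the cells continually sip the surrounding fluid. Her figure might therefore rank amikacin tolerance, and more identical replicates would only repeat the bias. I don't know its size for these species, particularly if they stay in phagosomes, so I need a direct check.

Timed killing in culture medium will give me the minimum dose that wipes out both within two hours. I'll infect for an hour at roughly one bacterium per macrophage, rinse, treat for two hours, and rinse three more times before taking baseline lysates. My main wells then continue without antibiotics of any kind, while a parallel set gets her reduced dose.

I'll culture the overlying medium at hours three, six, eight and ten. If outside bacteria become appreciable beside those inside, I'll need better washing, medium changes or an earlier endpoint. After checking and washing the final monolayers, I'll plate their lysates and calculate final/baseline counts. I'll believe her ranking if it holds in the drug-free wells.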